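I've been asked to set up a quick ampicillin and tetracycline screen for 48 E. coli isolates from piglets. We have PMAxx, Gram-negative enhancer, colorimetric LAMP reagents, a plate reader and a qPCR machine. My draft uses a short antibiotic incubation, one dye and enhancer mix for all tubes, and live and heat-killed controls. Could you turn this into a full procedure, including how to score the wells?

The most important change is to choose the dye mix separately for each drug. Following ampicillin, enhancer can push a resistant strain's signal down to the heat-killed level. Your proposed controls would miss that false susceptibility because drug-free cells tolerate enhancer. Following tetracycline, however, susceptible cells can appear resistant without it.

1. Obtain known resistant and susceptible E. coli for each antibiotic, and adjust pure cultures to roughly 10^7 CFU/mL.
2. Incubate each for 30 minutes at 37°C, with and without drug. Use final concentrations of 16 µg/mL ampicillin or 8 µg/mL tetracycline. Prepare heat-killed cells too.
3. Divide every suspension three ways, for no dye, 25 µM PMAxx, and 25 µM PMAxx with 1× enhancer.
4. Keep the tubes dark for 10 minutes, then illuminate them on ice for 10 minutes. Prepare template and run LAMP with replicate no-template controls.
5. Convert absorbances to signal-to-noise as (sample − blank)/(no-template control − blank). A well is positive if it exceeds the no-template mean plus two standard deviations on that same scale.
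6. Pick the mix that keeps exposed resistant cells close to the live signal while exposed susceptible cells go negative. This will probably be dye alone for ampicillin and dye with enhancer for tetracycline.
7. Check the choice by qPCR, taking ΔCt = Ct with dye − Ct without dye. Exposed resistant cells should match live controls, and susceptible cells should shift further.
8. Screen the piglet isolates, reading positive as resistant and negative as susceptible. Put both drug-exposed reference strains in every run.
9. Enter "indeterminate" if either reference fails or an ampicillin signal vanishes with unvalidated enhancer. Correct the conditions, repeat, and confirm by broth microdilution.

The evidence behind these settings is narrow, and occasional errors persist, including false susceptibility. Treat results as presumptive until you have compared them with microdilution locally. Performance may vary with resistance mechanism, and it is not established for other drugs, other species, mixed cultures or low cell numbers.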